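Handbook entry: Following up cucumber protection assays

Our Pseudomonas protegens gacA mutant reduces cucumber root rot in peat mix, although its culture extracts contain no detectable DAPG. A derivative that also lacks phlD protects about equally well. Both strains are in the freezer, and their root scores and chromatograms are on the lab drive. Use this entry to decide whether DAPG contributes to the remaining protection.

1. Record the phlD result as inconclusive, because residual PhlABC activity can convert outside phloroglucinol into DAPG even without GacA.
2. Delete phlA in frame in the gacA background, since this blocks conversion whatever the precursor's source.
3. Compare all three strains in peat mix, where precursor may be available.
4. Test conversion on agar with and without 50 µg/mL phloroglucinol, measuring DAPG and inhibition against solvent and phloroglucinol-only controls.
5. Conclude that DAPG probably contributes if only the phlA mutant both loses protection and fails to respond to feeding. Analyze the mix too, because production there is otherwise inferred.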